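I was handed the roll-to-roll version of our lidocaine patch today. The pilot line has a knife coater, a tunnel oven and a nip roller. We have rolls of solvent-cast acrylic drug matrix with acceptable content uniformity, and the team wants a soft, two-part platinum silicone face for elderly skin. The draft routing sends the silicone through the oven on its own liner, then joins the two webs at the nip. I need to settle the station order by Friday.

I should coat liquid silicone onto the acrylic web and send both through the oven together. Liquid probably anchors by wetting before it sets, whereas gel joined at the nip may stay on the patient. To get a full cure, I need a uniform web below 1% residual solvent and about 15–20 mg/cm² of silicone, since 10 is marginal. I will start with ten minutes at 100 °C and apply the liner afterward. Support comes from one material pair, so I will peel trial pieces to check for transfer and assay lidocaine content and release.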